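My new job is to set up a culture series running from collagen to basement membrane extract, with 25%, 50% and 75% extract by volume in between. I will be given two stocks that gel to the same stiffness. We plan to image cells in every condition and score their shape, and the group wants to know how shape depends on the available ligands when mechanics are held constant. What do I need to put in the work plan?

I should measure the storage modulus, G′, of every blend alongside both pure gels before seeding cells. Matching the ends of the series does not secure its middle. With dilute pig skin oligomeric collagen and equally stiff growth factor reduced Matrigel, the 50% and 75% Matrigel blends are softer than collagen alone. That pattern is not established for other formulations, so I must test ours. I will include 25%, where the known formulation shows no clear drop but a modest one has not been excluded.

Before collecting readings, I will write down the largest difference we can accept. Failing to find a significant difference would not prove a match. I also need a single extract lot for everything, as lots vary.

I will run the pure gels and the 50:50 blend first, followed by the remaining blends. Each sample gets 30 minutes to polymerise on the rheometer at our culture gelling temperature, 37 °C. I will then read G′ at 1 Hz and 1% strain, with three samples per condition.

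Next I will tabulate final concentrations, multiplying each stock concentration by its share of the volume. At 75% extract, only a quarter of the collagen concentration remains. Confocal reflection images will let me inspect fibril length and branching, which may differ even where G′ agrees. If we need to know what the extract contributes beyond dilution, I will prepare collagen diluted to the same degree in buffer for comparison.

Should a blend prove too soft, my first attempt will be a stronger collagen stock that keeps final collagen constant. I cannot count on that working, and the extract will still be diluted, so the new blend goes back on the rheometer.

I will label the series matched only if the readings fall within my margin. Failing that, I will reformulate and remeasure, or present the shape results with stiffness named as a confound.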